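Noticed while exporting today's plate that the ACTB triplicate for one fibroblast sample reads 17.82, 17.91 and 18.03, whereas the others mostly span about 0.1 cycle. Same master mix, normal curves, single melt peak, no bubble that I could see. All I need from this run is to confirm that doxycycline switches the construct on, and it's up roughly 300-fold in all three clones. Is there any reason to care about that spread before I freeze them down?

No, go ahead and freeze them. A range of 0.21 cycles, with a standard deviation of about 0.11, is ordinary pipetting and instrument variation, and is within the 0.3 to 0.5 cycle range that labs commonly accept for technical replicates.

Your 300-fold induction corresponds to about 8.2 cycles. Using either extreme of that triplicate instead of the mean would shift the estimate by only about 8%, so it cannot change your conclusion. Keep all three wells and use the mean of 17.92, with no need for a rerun.

If you have the choice, bank cells that haven't seen doxycycline, since prolonged induction can select against good expressers. Note the passage number and today's fold induction with each clone so that you have a baseline to compare against after thawing.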